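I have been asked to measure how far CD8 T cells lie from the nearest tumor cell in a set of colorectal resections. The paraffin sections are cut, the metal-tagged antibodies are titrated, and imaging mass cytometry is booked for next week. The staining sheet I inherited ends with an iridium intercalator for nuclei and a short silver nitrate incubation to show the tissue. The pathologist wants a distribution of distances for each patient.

Every distance depends on two cell positions, and I will get those by finding nuclei in the iridium image. That makes the last line of the sheet a problem. Silver nitrate applied after the intercalator can form flakes containing both metals, even at 10 µM. My software could take a flake for a nucleus, give it the surrounding cytokeratin signal and measure distances to a tumor cell that does not exist. Dropping the silver channel later would leave the false iridium where it was, so I have to leave silver off the slides.

After the antibodies, I will wash twice in Tris-buffered saline, apply the intercalator for ten minutes and wash once more in the same buffer for five minutes. A brief dip in doubly distilled water will remove salts, and the slides can dry overnight at room temperature.

I still need an outline, and it must cover stroma as well as tumor. Pan-cytokeratin, CD44 and fibronectin should do that between them. For each channel, I will take the 0.5th percentile as low and the 99.5th as high, calculate (intensity − low)/(high − low), and clip to between zero and one. I will average the channels that stain well and give that composite to the segmentation software alongside iridium.

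Before trusting the masks, I will overlay the nuclear and outline channels, look for shared flakes and calculate Pearson correlations between their per-cell mean intensities. I want histone H3 in the panel, since iridium should follow an independent nuclear marker. Any surprising correlation sends me back to the images. Only then will I measure distances.

If the pathologist insists on silver, I know of no proven fix. I would first stain spares with iridium alone, silver alone and both, washing with water before silver and starting near 10 µM. I would agree only if there were no flakes and the nuclear pattern was preserved.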